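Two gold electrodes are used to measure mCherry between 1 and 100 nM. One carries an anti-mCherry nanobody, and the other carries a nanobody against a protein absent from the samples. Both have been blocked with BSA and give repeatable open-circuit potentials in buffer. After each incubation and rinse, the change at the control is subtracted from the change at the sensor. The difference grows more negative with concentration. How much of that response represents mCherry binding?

Write each change from baseline as a sum. Let B be specific binding, D the shared drift, and Ps and Pc the shifts caused by mere protein contact at the sensor and control:

ΔEs = B + D + Ps

ΔEc = D + Pc

ΔEs − ΔEc = B + (Ps − Pc)

Subtraction therefore recovers B only if Ps equals Pc. Different nanobody surfaces need not agree even in sign. In buffer, both terms vanish, so perfect blanks cannot test the assumption. Nor can retained mass, because Pc can be positive after the protein has rinsed off, despite BSA blocking.

A positive Pc exaggerates a negative B and masks a positive one. Since B may be only around ten millivolts, a few millivolts is a large error. We must therefore make the contact terms small while keeping B, which is the purpose of the second step below.

1. Attach the nanobodies in buffer containing 0.1% BSA, and rinse in that buffer and then 1× PBS.
2. Condition both electrodes in 10 nM lysozyme in 1× PBS overnight at 4 °C.
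3. After a 1× PBS rinse, apply blank sample buffer for 15 minutes at room temperature.
4. Rinse and measure the baseline in 0.001× PBS.
5. Apply each sample for 15 minutes at physiological ionic strength, and repeat that rinse and measurement.

Now test each term. For Pc, expose conditioned and unconditioned controls to the entire mCherry range and to mCherry-free matrix. Conditioned ones should remain within blank variation, and if unconditioned ones do too, conditioning is unnecessary. For Ps, give sensors unrelated proteins. For B, confirm that the unsubtracted sensor trace carries the concentration dependence. Here the detection threshold is the protein-exposed control mean minus three standard deviations.

The algebra is general, but the recipe is empirical and thinly tested. Cationic lysozyme may associate with acidic analytes such as mCherry. If it interferes, screen other dilute proteins against the same criteria.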